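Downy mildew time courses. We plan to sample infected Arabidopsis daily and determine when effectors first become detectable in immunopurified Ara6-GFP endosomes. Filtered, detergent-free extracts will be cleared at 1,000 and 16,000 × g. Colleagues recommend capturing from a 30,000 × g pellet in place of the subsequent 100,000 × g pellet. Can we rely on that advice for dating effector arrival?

The advice holds for tagged Phytophthora infestans RXLR effectors in Nicotiana benthamiana, where using only the later pellet gives weak recovery. For downy mildew, it is a lead worth testing.

1. Collect both pellets successively, spinning for 1 h each, because poor recovery could make arrival look late.
2. Capture them separately, as crude blots can conceal the difference.
3. Blot tissue-matched eluates together for effector, Ara6 and an endoplasmic reticulum marker to compare yield and purity.
4. Run the time course with the fraction giving more effector without that marker, keeping both if they are comparable.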